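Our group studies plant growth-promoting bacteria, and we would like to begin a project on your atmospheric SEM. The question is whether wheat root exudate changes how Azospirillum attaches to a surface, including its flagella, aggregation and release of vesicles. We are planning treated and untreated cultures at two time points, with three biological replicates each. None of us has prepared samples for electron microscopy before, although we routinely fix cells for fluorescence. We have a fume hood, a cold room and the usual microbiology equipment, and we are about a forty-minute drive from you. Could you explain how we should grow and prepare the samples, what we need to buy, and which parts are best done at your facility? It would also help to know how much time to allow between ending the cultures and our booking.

I'd suggest growing and fixing the cells directly on the window dishes in your lab, then bringing them to us wet for staining and imaging. No dehydration is needed, so it's much like your fluorescence preparation. Start with a pilot of two to four dishes.

Your design needs twelve dishes, so buy about twenty, confirming the type with us first. You'll also need EM-grade glutaraldehyde and paraformaldehyde, phosphate buffer and 0.22 µm filters.

- Grow the cells in defined malate medium and seed at an OD600 of about 0.05. Try 2 and 24 hours at 30 °C without shaking.
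- Add filtered exudate or matching plant-free collection solution. Include a cell-free exudate dish, because roots release particles too and stains can precipitate.
- Leave the windows uncoated if possible, since polylysine would mask attachment differences.
- Rinse once gently, then fix in the hood with 2% paraformaldehyde and 1% glutaraldehyde in 0.1 M phosphate buffer, pH 7.2, for 30 minutes at room temperature. Tell us beforehand if you want antibody labeling, which needs less glutaraldehyde.
- Rinse three times and store in buffer at 4 °C. Transport the dishes sealed, level and cool, without freezing.

Always pipette slowly against the wall and keep the window wet and untouched, as both it and the flagella break easily.

Gold labeling, enhancement and heavy-metal staining are best done here. Positively charged Nanogold shows cells and filaments but can leave released vesicles too faint to count, so we'd follow it with a membrane counterstain of osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead. Compare pilot dishes with and without it to check how it works for Azospirillum.

End the last cultures two days before your booking, which leaves a day for staining and a night in uranyl acetate. Fix each time point immediately, since fixed samples keep for several days in the cold room. Allow half a day to image the pilot and roughly two days for the full set.

Plan on at least ten preselected fields per dish for cell counts, aggregate sizes and vesicles per cell, with parallel coverslips as a cheap check on attachment. Flagella and small vesicles will be hardest to see, so if the pilot doesn't show them clearly, add negative-stain TEM.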